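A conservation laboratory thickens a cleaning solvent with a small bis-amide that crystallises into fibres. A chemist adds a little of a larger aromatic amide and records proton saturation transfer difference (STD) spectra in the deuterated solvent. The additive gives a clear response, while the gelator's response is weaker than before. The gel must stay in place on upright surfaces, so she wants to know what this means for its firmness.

Most people would first assume displacement and predict softening. Following the signal shows why that can fail.

Molecules acquire saturation in fibres and are detected after release. If J is the concentration released per second, p their saturation and F the dissolved concentration, early STD growth scales roughly as pJ/F.

Dissolving fibres raises F. Tighter binding can lower J. Both reduce STD, with potentially opposite mechanical effects. Nor must an arriving additive evict anything, since fibres have no fixed site count. Even a bulky, exchanging molecule can add solid.

We therefore need F independently. Measure it by fully relaxed proton NMR against a coaxial standard, with and without additive at equal total gelator. The solid fraction is 1 − F/total.

We also need the additive's location. Record wet-gel carbon-13 cross-polarisation magic angle spinning spectra, which detect rigid material. Broad additive peaks plus additive STD support incorporation.

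Incorporation with lower F makes stiffening plausible, whereas higher F suggests softening. Slower release remains an inference, and evidence across gelators is thin, so confirm by rheology.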